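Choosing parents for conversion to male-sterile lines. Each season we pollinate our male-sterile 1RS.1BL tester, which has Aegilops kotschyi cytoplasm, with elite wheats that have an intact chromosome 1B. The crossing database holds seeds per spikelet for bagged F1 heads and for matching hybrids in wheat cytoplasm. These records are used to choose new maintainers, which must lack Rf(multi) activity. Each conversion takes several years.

A sterile F1 only puts a parent on the shortlist. Fertility often returns a generation later with the same single 1BS, and such a parent carries a working restorer. Fertile wheat-cytoplasm hybrids implicate the cytoplasm without showing that 1BS is at fault.

1. Pollinate each sterile F1 with the 1RS.1BL maintainer. This preserves the cytoplasm and leaves the candidate as the only source of 1BS. Avoid selfing, because restorer pollen outcompetes the rest and distorts ratios.
2. Keep the 1B + 1RS.1BL progeny, about half, using markers. Only these test the allele.
3. Bag heads and count seeds per spikelet on each plant. Include the sterile tester, wheat-cytoplasm controls and a known single-dose restorer to set the scale.
4. Drop parents whose progeny approach that restorer, at about 2 seeds per spikelet. This is the likeliest result.
5. Before converting any others, confirm sterility in further backcrosses and with a second tester, because restoration can vary with background.

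This rule rests on few accessions and the cause is unknown, so record both generations for every parent.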